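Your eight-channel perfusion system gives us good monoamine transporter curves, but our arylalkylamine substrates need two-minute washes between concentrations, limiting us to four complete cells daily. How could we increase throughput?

Try external pH 5.5 (10 mM MES), since these amines enter cells as neutral bases and leak back during washes. It doesn't always help, so check that washout shortens and your reference response holds up.

Also try cumulative additions, with one wash at the end. Load buffer, a reference substrate, five ascending concentrations and a blocker, and step up as soon as each response plateaus, usually within 5 to 10 seconds. Apply the reference before and after the series, and the blocker last, which gives a baseline even if rebinding leaves a tail.

Validate this against fully washed applications at the same pH in three or four cells, since substrate and sodium accumulation can depress later responses. If the maximum or EC50 shifts, use separate pulses of 2 to 5 seconds, which load cells less and wash out sooner. For very sticky compounds, test two or three concentrations per cell and fit the normalized data together, which also rescues incomplete recordings.

Keep the bath flowing and change coverslips between cells so that the next one isn't already exposed.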